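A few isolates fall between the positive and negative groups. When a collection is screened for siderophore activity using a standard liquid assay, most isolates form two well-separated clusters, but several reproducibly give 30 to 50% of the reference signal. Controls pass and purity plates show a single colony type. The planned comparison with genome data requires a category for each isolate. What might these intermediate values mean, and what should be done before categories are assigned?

These are probably real intermediate producers, which make less siderophore or a different one. For example, an isolate lacking its main siderophore may retain a weaker secondary system. Two other explanations are worth checking: poor growth in low-iron medium can make a normal producer look weak, and organic acids or other weak chelators can give a modest signal in the usual CAS assay.

Retest them in triplicate alongside clear positives and negatives, using washed inocula and plasticware or acid-washed glass to limit iron carryover. Measure OD600 and activity at about 24, 48 and 72 hours, keeping the assay incubation time fixed and diluting any saturated samples. Include parallel cultures with 50 µM ferric chloride, each with a matching medium blank.

An isolate that joins the positives later, or after correction for growth, can be called positive. A signal that stays intermediate but disappears with iron supports low production. One that persists with iron suggests interference or deregulated production, and the Arnow test for catechols and Csáky test for hydroxamates can help distinguish these.

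Set the category rules before looking at the genotypes, and keep confirmed intermediates as their own group. If the analysis must be binary, count confirmed low producers as positive, then rerun it without them to see whether the conclusions change.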